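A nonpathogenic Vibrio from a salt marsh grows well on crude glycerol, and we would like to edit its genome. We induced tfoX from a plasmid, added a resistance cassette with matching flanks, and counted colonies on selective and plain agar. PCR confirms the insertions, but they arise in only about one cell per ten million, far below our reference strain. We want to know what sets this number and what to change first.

A resistant colony requires that donor DNA survive, enter a cell and recombine. Roughly,

frequency = resistant colonies / viable cells ≈ P(survival) × P(uptake given survival) × P(integration given uptake).

A small product does not reveal which factor is small. Deleting the nuclease gene dns addresses survival. Inducing tfoX seems to cover the rest, but it only bypasses chitin sensing. Uptake through ComEA and ComEC, and integration aided by ComM, also need QstR, whose expression often depends on quorum sensing. Scarce QstR therefore depresses both later factors, and testing for it takes only a plasmid swap.

So, before deleting dns, place qstR downstream of tfoX in one inducible operon. Compare empty vector, tfoX and tfoX-qstR in the isolate and the reference, using 300 ng of donor with strain-matched 3 kb arms. Across replicates, calculate

log gain = mean log10(frequency with both) − mean log10(frequency with tfoX).

A large gain suggests that QstR was limiting. A hundredfold rise is possible, though the evidence is too narrow to forecast one. The efficient reference should barely move.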